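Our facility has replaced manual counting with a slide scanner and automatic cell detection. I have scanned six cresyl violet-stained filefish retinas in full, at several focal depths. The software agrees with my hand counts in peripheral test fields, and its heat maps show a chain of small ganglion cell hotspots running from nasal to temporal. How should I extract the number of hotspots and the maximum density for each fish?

First establish whether the hotspots are real. Thick vitreous can persist along that very line and keep stain from the most crowded cells. A continuous streak then scans as a chain, with a maximum perhaps half or a third of the truth. Complete coverage cannot reveal unstained cells, and your test fields checked only the periphery.

1. Open the raw images with identical display settings and automatic contrast adjustment turned off.
2. Compare each gap with peripheral tissue. Dark cells set far apart support a true dip. Mask washed-out fields as missing, and do not interpolate across them.
3. Where a mask overlaps the likely streak, replace the retina. Clear the vitreous without scraping the cells, checking the centre and meridian again before staining.
4. Once staining is uniform, validate the software against hand counts in the densest region, and then extract the maximum.

All six slides could share one preparation fault. The evidence for how much vitreous distorts a map is limited, however, so keep any hotspots that reappear in clean, uniformly stained retinas.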